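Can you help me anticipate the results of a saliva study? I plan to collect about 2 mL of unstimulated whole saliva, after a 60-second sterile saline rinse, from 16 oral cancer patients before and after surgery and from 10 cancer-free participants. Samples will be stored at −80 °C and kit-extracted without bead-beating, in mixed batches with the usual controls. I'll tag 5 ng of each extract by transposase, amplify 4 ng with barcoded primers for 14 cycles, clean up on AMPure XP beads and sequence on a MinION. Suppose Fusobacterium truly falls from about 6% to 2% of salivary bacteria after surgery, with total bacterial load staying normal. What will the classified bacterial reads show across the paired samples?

Reagent DNA is worth a thought because you amplify the libraries, but it matters when sample DNA is scarce. Saliva carries roughly 100 million bacteria per millilitre, and your load stays normal after surgery. Even if most of the 5 ng is human, bacterial DNA should exceed trace contamination by orders of magnitude, and mixed batches spread that background across both time points.

Skipping bead-beating may favour easily lysed organisms such as Fusobacterium, but it does so in both samples of each pair. Expect Fusobacterium's share of classified bacterial reads to fall roughly threefold after surgery, from around 6% to 2% or somewhat above those values, with scatter between patients.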